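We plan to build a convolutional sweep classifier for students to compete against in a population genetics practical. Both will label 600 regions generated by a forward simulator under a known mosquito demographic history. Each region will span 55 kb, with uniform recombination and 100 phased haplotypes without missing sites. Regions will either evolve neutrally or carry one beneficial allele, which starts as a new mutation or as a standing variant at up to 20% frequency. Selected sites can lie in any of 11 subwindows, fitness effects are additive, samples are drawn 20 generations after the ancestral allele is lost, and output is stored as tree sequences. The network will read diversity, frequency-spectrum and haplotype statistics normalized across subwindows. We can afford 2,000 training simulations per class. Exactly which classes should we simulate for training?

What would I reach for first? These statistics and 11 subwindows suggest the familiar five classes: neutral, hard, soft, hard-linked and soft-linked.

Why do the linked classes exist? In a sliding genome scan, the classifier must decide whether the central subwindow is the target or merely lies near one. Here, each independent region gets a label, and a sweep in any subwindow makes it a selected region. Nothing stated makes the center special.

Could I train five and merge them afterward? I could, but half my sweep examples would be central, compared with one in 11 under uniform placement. Is that imbalance a reason to discard position? No, because I can reweight the examples to match the contest. The scoring has not been specified, and selected sites do vary among subwindows. Five classes can be merged if only sweep type is scored, whereas three could never separate a selected center from its neighbor.

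Can the simulator produce anything outside those five? Partial sweeps cannot occur, because sampling follows loss of the ancestral allele. The fixed 20-generation delay excludes old sweeps, and a single additive beneficial allele leaves no balancing or background selection. The demographic history is known, so every class can share it.

I would therefore simulate neutral regions, central hard sweeps, central soft sweeps, hard-linked regions and soft-linked regions, with 2,000 of each. Linked sweeps would be spread evenly over the ten flanking subwindows, with selection strengths and starting frequencies drawn as for the contest. Hard and soft would refer to how the allele started.

I am confident that these classes cover the design. I would inspect a held-out confusion matrix before the practical, expecting some confusion between adjacent positions and between hard sweeps and sweeps from rare standing variants.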